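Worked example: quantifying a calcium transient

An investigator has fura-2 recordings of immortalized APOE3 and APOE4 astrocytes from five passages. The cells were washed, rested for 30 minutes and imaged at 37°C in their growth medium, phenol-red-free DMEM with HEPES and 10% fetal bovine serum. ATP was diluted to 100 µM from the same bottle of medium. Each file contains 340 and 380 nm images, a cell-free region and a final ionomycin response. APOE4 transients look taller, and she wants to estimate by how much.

Before comparing these genotypes, establish what surrounded the cells. Amplitudes can mislead when serum or its lipoproteins have been removed, since APOE3 peaks can then reach APOE4 levels within a few minutes. Here, complete serum was present during the washes, the rest period and the stimulus. No withdrawal occurred during the measurement, and the ordinary ratio analysis can proceed on the existing files.

1. Outline individual cells, using the same inclusion rules for both lines. Exclude cells that detach or drift out of focus, preferably without knowing their genotype.

2. Subtract the cell-free signal from each cell's signal, separately at each wavelength. Then calculate R = F340/F380 for every frame.

3. Average R over the period before ATP to obtain the resting value. Subtract this from the highest R after ATP to obtain the peak rise. Report both quantities, because the lines may start from different baselines.

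4. Describe the decay as (R at 20 seconds after the peak − resting R) divided by the peak rise.

5. Confirm that the ATP peaks lie comfortably below the ionomycin response. A dye near saturation compresses large signals and understates differences.

6. Average cells within each coverslip, and then coverslips within each passage. Cells sharing a coverslip are not independent replicates, so this dataset provides five values for each line.

7. Compare the lines with a paired test if they were cultured and imaged side by side. Give the difference in peak rise with its confidence interval, along with the APOE4-to-APOE3 ratio.

If the taller APOE4 transients hold up in this analysis, the investigator can report them as a difference between these lines in medium containing 10% serum. She should state the medium and serum lot in her methods. As with any result from immortalized cultures, the estimate describes those cells under those conditions and does not establish how astrocytes behave in the brain.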